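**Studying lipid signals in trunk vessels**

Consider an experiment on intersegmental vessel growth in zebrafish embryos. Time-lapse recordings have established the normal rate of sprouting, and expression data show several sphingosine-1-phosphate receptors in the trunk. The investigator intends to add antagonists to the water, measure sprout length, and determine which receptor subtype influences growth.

Choose antagonists by their effects on zebrafish receptors, because mammalian labels can mislead. TY52156, nominally an S1PR3 blocker, acts selectively on S1pr1 at 100 µM. At 50 µM, VPC23019 apparently blocks S1pr1, S1pr2, S1pr3a and S1pr5a, whereas JTE013 fails to rescue overexpression of its nominal target, S1pr2. Evidence is limited, so verify these assignments. Inject each receptor's mRNA separately into one-cell embryos, apply drug or vehicle from 5.5 to 24 hours after fertilization, and score the fraction affected. Select the treatment that rescues only the intended receptor's phenotype.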